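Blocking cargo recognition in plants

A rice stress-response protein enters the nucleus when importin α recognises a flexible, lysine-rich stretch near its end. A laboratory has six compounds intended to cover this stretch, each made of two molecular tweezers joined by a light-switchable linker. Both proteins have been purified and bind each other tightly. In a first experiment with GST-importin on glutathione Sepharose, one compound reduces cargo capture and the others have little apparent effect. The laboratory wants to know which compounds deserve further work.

Such compounds should be compared without beads. They can adsorb to glutathione Sepharose, losing free concentration or tethering cargo, so a pull-down may simply favour the one that sticks least. Yellow colour or compound-dependent cargo retention on bait-free beads disqualifies the assay, while leaving the compound in contention.

Measure fluorescence anisotropy using about 50 nM of a Cy5-labelled peptide spanning the motif. First titrate importin to saturation without compound. Then preincubate fresh peptide with each tweezer at one soluble concentration, around 20 µM, and titrate again, including peptide and tweezer in the importin stock to prevent dilution. The tweezer goes in first because it may fail to displace a tight, preformed complex.

Fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), where S = F + x + KD, F is total peptide, x is total importin, and r0 and rmax are the free and saturated anisotropies. Rank by apparent KD with compound divided by KD without. Evidence for fine ranking is thin, so repeat the titrations and treat unresolved compounds as tied.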